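Between the third and seventh days after infection with an HIV reporter, the amount of integrated viral DNA per cell can fall in a flask of dividing primary T cells. The DNA is probably staying put, while cells that express it are outnumbered by cells that don't.

Yeast geneticists meet something similar on a plate. With certain editing plasmids, the plumpest colonies are the least often edited, probably because a repeated stretch of DNA let them drop the burdensome editor. In both settings, the unencumbered inherit the culture.

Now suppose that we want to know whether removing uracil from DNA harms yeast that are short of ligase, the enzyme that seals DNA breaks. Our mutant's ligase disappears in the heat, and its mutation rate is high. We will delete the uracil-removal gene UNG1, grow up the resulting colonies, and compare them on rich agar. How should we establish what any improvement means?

Here too, handicapped cells must reproduce many times before anyone examines them, giving rare escapees time to prevail. Ligase shortage is the handicap, and new mutations offer possible exits. The likely error is an improvement wrongly credited to the deletion. Building the strain again merely repeats the contest.

Look at the protein before interpreting the growth. Even two independent strains can turn out to have recovered their ligase, possibly through additional mutations called suppressors. Warm the scored strains, the original mutant and normal yeast to 35°C for three hours, then compare ligase on an antibody blot with a loading control. If it has returned, those strains say nothing about coping without it. If it hasn't, test whether the improvement follows the deletion in crosses and vanishes when UNG1 is replaced.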